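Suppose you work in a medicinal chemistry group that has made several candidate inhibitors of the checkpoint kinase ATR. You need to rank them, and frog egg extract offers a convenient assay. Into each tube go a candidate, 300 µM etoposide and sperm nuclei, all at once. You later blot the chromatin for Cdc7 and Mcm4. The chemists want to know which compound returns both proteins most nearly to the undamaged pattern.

A quick ranking would label even a perfect checkpoint inhibitor as only partly effective. You are asking it to restore Cdc7, and the checkpoint did not remove that Cdc7.

Think about what the sperm are doing in those first minutes. They are unpacking their chromatin and loading topoisomerase II. Etoposide locks the enzyme there, the nuclei stay small, and less Cdc7 binds, probably because import is poor. Now the phosphatase PP1, summoned by the checkpoint, can win a contest over Mcm4 that it usually loses.

What should you do? First, and above all, let the nuclei form. Incubate the sperm at 23 °C, look down the microscope, and add etoposide or vehicle after roughly half an hour, just before that extract starts replicating.

Second, calibrate with 5 mM caffeine. Dose etoposide at 0, 15 and 30 minutes, with caffeine and without, and take chromatin when the reactions are 40, 60 and 90 minutes old.

Third, measure the nuclei and blot topoisomerase II, Cdc7, Mcm4 and PP1. With the delay, you expect normal size, less trapping and more Cdc7. Confirm independently that the checkpoint still fires.

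Fourth, draw a line through the middle of the Mcm4 band. One hundred times the signal above the line, divided by the total, is your percentage hyperphosphorylation.

Fifth, ask what caffeine rescues, one readout at a time. If it restores Mcm4 but leaves Cdc7 low, drop Cdc7 recovery from your ranking.

You may object that late etoposide leaves no Mcm4 loss to rescue. In that case, use 100 µM aphidicolin with the Cdc7 inhibitor PHA-767491, titrated to a partial effect at around 0.75 µM. That should give a large, caffeine-reversible loss in properly assembled nuclei.

Experience differs between laboratories, so check the calibration yourselves. Remember also that this timing rule is untested in intact cells and preformed nuclei.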